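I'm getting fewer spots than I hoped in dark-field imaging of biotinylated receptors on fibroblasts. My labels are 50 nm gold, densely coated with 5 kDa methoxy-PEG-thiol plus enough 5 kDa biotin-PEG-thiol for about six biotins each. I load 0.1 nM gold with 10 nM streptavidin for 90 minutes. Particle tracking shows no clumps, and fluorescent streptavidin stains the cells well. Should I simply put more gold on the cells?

Both of your PEGs are 5 kDa, so the biotins have no height advantage and are probably shielded. Streptavidin may bind them at only 10²–10³ M⁻¹s⁻¹. Inserting your concentration and time into 1 − exp(−kCt) gives about 5% occupancy at best, so extra gold would mostly add empty particles.

Buy 3 kDa methoxy-PEG-thiol and coat fresh gold, keeping your present biotin reagent. Until it arrives, try 2 µM streptavidin.

To verify the change, add gold gradually to stirred protein at 20 nM, 200 nM and 2 µM. Wash, adjust to one particle concentration, and measure initial sticking rates on a biotin slide, minus those on a blocked slide. Rates must stay well short of the transport limit. Once the new coating levels off with protein concentration, use it as the reference for your old batch.

With up to six proteins at saturation, a relative rate of 0.05 would mean at most 0.3 per particle, leaving exp(−0.3), about three quarters, empty. This presumes linear capture, and the kinetics are approximate, so also check whether longer loading helps.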